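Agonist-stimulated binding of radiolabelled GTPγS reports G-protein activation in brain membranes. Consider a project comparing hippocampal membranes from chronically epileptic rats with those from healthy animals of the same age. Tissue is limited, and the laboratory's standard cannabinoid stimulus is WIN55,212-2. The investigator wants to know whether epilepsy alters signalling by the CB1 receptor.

Divide each membrane preparation among three agonists: WIN55,212-2, the endogenous ligand 2-AG and the partial agonist THC. A normal response to the first does not guarantee normal responses to the others.

The precedent comes from excitatory synapses in rat hippocampal cultures. There, at least one version of HIV Tat makes 2-AG roughly four times less potent and largely removes inhibition by THC, yet the entire WIN55,212-2 curve stays put. Spare receptors are a likely but unconfirmed explanation. The pattern varies between laboratories, and whether it extends to epileptic membranes must be tested directly.

Assay both groups together with equal protein and GDP. Subtract nonspecific binding and express stimulation as 100 × (stimulated − basal) / basal. Fit 2-AG curves spanning both groups' EC50 values, since a saturating dose can conceal lost potency. Find these ranges in membranes, and confirm that THC gives a measurable control signal. If only 2-AG weakens, examine its breakdown before blaming the receptor.

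With scarce tissue, reduce the number of WIN55,212-2 wells to make room for the other two agonists.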